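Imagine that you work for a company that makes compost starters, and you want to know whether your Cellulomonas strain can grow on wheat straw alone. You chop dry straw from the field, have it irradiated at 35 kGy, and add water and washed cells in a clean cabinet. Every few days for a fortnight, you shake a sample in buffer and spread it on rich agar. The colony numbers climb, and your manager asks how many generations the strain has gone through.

Before you answer, ask what wet straw would have done by itself. Your cabinet kept new organisms out, but it did nothing about those already inside. Some bacteria tolerate enormous radiation doses, especially when dry. Give a few survivors water and dead neighbors to eat, and they can fill your plates.

So you need several flasks that get water but no Cellulomonas. Incubate them beside the others and plate them every time, including the last day. Why every time? A handful of cells can escape detection at the start and become millions later. Keep those plates at least a week, and note the smallest count you could detect. If anything grows, autoclave the straw, retest it and start again. We have little evidence on how often irradiation fails like this, so test your own batch.

For the run you have already finished, identify each colony type by strain-specific PCR. Multiply the final total by the fraction that is yours, divide by your day-zero count on the same dry-weight basis, and take the base-two logarithm. That gives your manager the net doublings.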